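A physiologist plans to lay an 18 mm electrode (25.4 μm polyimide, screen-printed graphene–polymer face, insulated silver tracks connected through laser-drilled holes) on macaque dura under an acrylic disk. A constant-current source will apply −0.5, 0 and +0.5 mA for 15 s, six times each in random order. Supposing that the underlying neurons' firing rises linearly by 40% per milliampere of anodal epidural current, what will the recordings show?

I picture a neuron beneath this electrode. When the current starts, its membrane polarises slightly within tens of milliseconds, stays biased for 15 s, and then relaxes. The stated slope gives a 20% change for 0.5 mA, provided that the current arrives and the neuron remains otherwise undisturbed.

My first concern is the chemistry at the electrode. Taking 18 mm as the diameter of the active face, I get about 2.5 cm², or 0.2 mA/cm². Each pulse carries 7.5 mC, roughly 3 mC/cm². That may exceed what the printed face can store capacitively, so some electrolysis is possible. Yet even if all the charge produced acid or base, it would yield only about 80 nmol per pulse, against roughly 2,500 nmol of bicarbonate in just 0.1 mL of tissue fluid. The neuron sits beyond the dura and cerebrospinal fluid, so I doubt it would notice. The silver is insulated, and the source should readily supply the few volts needed to maintain the current as the interface polarises.

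I also wonder whether the neuron remembers the preceding trial. Lasting effects of direct current generally follow minutes of continuous stimulation. Here each exposure is brief, each polarity totals only 90 s, and the order is random. Any carryover should be small beside a 20% change, especially with a pause for firing to return to baseline.

I therefore expect the recordings to show firing at about 80% of the zero-current rate at −0.5 mA, baseline firing at zero, and about 120% at +0.5 mA, taking positive to mean that the dural electrode is the anode and extending the linear relation to cathodal current. A neuron normally firing 10 spikes per second would average about 8, 10 and 12, with ordinary scatter among the six trials.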